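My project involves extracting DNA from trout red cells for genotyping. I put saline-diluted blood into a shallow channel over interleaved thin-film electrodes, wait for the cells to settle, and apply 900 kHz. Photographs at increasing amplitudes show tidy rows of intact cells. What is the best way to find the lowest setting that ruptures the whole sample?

Those rows suggest negative dielectrophoresis, which herds settled cells onto the low-field middle of each electrode. Measure with continuous flow, so that they repeatedly meet the damaging edges.

Pump at 1–2 mm/s and apply your top amplitude. After several channel transits, look for cells arriving upstream but absent downstream, without collecting inside. Decrease the voltage until survivors pass, and note the previous value. Do this for each speed you might use, as faster streams need more voltage. Trout thresholds and heat tolerance need their own checks, so count effluent cells and watch the temperature.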